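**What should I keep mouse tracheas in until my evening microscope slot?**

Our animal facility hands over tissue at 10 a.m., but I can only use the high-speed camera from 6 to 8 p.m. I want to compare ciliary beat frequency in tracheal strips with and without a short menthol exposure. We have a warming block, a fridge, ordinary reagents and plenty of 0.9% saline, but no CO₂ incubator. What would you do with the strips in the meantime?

**Best answer**

Most people would put them in cold saline, but that costs you beating cells straight away, approaching half of them. Warming the saline won't rescue the plan, because beating would stop before your slot.

What the strips need is potassium and glucose. Make a liter with 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. Dissect, store and film in it, and keep your block at 37.5 °C. It supports beat frequency for twelve hours with no CO₂, calcium, magnesium or buffer added. Don't skip the sugar, or the cilia will have slowed by evening. Do add calcium or buffer if the response you're after depends on external calcium or controlled pH.

By your slot, expect beating to be something like a third faster than at dissection. Judge menthol against untreated strips from that same mouse, filmed alongside the treated ones.

This recipe hasn't been widely tested, so do a ten-hour dry run next to L-15 with 10% fetal bovine serum. Check pH, viability and bead transport as well as frequency.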